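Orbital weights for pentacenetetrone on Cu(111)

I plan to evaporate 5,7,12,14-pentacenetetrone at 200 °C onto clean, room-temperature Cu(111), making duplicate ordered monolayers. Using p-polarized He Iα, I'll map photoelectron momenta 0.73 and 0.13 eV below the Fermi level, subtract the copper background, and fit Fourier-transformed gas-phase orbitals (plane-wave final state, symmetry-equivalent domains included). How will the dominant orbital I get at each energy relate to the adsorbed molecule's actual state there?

If duplicate films gave good fits but a wrong assignment, I would suspect the templates, since both fits share them. Copper donates charge to this molecule and binds its oxygens, bending it and changing its bond lengths. Could that make one orbital resemble another? It would have to rearrange the nodal pattern that sets the momentum lobes. Displacements of a few tenths of an ångström and mixing with copper should mainly broaden lobes and alter intensities. The two lowest empty π orbitals also have opposite parity along the long axis, which a symmetric bend preserves, so I consider misassignment unlikely.

I also wonder about copper emission scattered by the overlayer, which clean-surface subtraction would miss. That should produce comparatively sharp arcs, however, and would hardly imitate broad molecular lobes across the whole map.

I therefore expect the dominant orbital at each energy to identify the main molecular character of the real adsorbed state. Most likely these are the former LUMO at 0.73 eV and the former LUMO+1, perhaps only partly filled, at 0.13 eV. The actual states will be distorted, copper-hybridized versions of those orbitals, so I would treat the weights as approximate photoemission contributions, not exact occupations.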